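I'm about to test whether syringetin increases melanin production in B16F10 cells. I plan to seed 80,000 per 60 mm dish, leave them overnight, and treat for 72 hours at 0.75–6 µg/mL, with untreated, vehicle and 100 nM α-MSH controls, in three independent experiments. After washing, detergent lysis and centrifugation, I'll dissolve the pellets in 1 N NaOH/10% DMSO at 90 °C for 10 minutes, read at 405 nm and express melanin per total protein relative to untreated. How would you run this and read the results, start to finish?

Your doses correspond to roughly 2–17 µM syringetin. Toxicity or slower growth could inflate melanin per protein, but a spurious 50% rise would need about a third less protein with unchanged melanin. That is unlikely across this modest range for a flavonol, and your protein measurements will reveal it if it happens at the top dose.

Syringetin could also absorb at 405 nm in alkali, but washing and discarding the detergent extract should leave very little in the pellet. B16F10 cells do release some melanin, so note any darkening of the medium. That would usually make you underestimate an increase.

I would run it as planned. Seed low-passage cells, let them attach overnight, and treat with the same final DMSO concentration, ideally 0.1% or less, across the doses and vehicle. Run a parallel viability assay and check that dishes are not overgrown at 72 hours. Wash twice with cold PBS, lyse in equal volumes and spin hard, keeping the supernatant for a BCA assay. Dissolve each pellet in a fixed volume of NaOH/DMSO in capped tubes at 90 °C for 10 minutes, confirm that no dark specks remain, then cool and read against a solvent blank within the linear range. Divide melanin by total protein for each dish and set untreated to 100% within each experiment.

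When reading the results, first check that vehicle matches untreated and that α-MSH gives a clear increase, then compare each dose with vehicle. A dose-related rise with protein and viability largely preserved means syringetin increases cellular melanin, and tyrosinase activity is the natural follow-up. Discount a rise seen only where protein falls sharply. A flat response with a working α-MSH control means no detectable increase at these doses, while a failed α-MSH response makes a negative run uninformative.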